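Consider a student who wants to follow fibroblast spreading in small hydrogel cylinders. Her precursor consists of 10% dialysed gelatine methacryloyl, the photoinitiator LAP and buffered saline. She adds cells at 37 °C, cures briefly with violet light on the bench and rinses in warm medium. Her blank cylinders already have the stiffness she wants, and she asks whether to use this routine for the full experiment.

She should keep her routine and check viability as usual. Curing and washing at 4 °C is worthwhile when an ink contains a small toxic monomer, such as dimethylacrylamide, which can remain largely free after a short cure and does far more damage to warm cells. But look at her ingredients. The polymerisable groups are attached to gelatine, and there is no small comonomer to wash out. Warm rinses are appropriate. Chilling before curing could also stiffen her cylinders, obliging her to measure again a property she already has right.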